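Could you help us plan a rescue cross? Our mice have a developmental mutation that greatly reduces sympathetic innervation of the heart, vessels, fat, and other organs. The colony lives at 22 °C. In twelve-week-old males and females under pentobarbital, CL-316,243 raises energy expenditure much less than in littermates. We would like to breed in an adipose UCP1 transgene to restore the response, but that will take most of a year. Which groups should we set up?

First establish how much of the deficit belongs to fat. Pentobarbital can exaggerate it in mice like yours, probably by compromising oxygen delivery, which extra UCP1 would not repair. Support for this is limited, so test it before breeding.

1. Rear mutants and littermates near 30 °C from birth. Your current controls have cold-recruited fat, a real difference that brief warming cannot erase.
2. Most importantly, measure them awake. Weigh them, acclimate individually for 90 minutes at 33 °C, inject saline to capture handling effects, and allow a uniform recovery period.
3. Administer CL subcutaneously at 1 mg/kg. Average energy expenditure (EE) across approximately minutes 40–180, avoiding injection spikes, and subtract settled baseline.
4. Fit `induced EE ~ genotype * sex + body mass`, examining each sex and checking movement.
5. Measure respiration in collagenase-digested brown fat at baseline, then with CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Also quantify depot mass, UCP1, and respiratory chain proteins.

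Start the cross only if the tissue shows a defect that UCP1 could plausibly correct.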